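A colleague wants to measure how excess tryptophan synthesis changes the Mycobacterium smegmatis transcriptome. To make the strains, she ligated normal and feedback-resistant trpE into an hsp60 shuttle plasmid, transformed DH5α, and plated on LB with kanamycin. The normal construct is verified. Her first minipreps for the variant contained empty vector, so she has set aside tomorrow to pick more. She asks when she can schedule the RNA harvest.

The harvest date depends on a variant strain that this route may never deliver. The hsp60 promoter is active in E. coli, and unregulated TrpE may harm the very cells that received the correct plasmid. Neither LB nor leaving out the partner subunit guarantees their survival. Further picking could even turn up an inactivated clone, whose transcriptome would misleadingly resemble the control.

She should repeat the ligation with dephosphorylated vector, desalt it into water, and electroporate M. smegmatis with it directly. Ligations transform poorly, so all of the recovery belongs on plates containing 25 µg/mL kanamycin. Colonies take three to five days. She should identify candidates by junction PCR and confirm them by digesting and sequencing amplicons spanning the promoter and complete insert, without returning to E. coli.

This advice rests on limited experience in BCG, and toxicity remains an inference. She should book the harvest once the sequence is right and the variant shows reduced fluoro-anthranilate susceptibility in tryptophan-free medium, relative to the normal construct and empty vector.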